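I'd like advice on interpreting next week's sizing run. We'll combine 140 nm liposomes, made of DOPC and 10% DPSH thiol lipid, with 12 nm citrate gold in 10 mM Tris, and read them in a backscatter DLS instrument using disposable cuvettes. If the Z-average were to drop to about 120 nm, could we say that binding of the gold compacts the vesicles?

That reading assumes that your two populations have joined, and both are charged. With little electrolyte present, particles of one sign keep their distance, so even very reactive groups go unused.

Your gold is negative from citrate and your vesicles from DPSH's phosphate. Small, unattached particles then pull the average down, by an amount that depends on the ratio of gold to vesicles, and this could account for all your apparent compaction.

To get binding you need more than thiols: the liposomes should be positive when they meet the gold. Make them from DOPC, DOTAP and DPSH at 65:25:10 by mass, and verify the zeta potential in Tris. Stir 100 µL at 3 mg/mL into 220 µL of colloid (roughly 1 mM gold atoms) for two hours. Attachment should raise the Z-average by 15–45 nm and leave one peak, with polydispersity no higher than about 0.2.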